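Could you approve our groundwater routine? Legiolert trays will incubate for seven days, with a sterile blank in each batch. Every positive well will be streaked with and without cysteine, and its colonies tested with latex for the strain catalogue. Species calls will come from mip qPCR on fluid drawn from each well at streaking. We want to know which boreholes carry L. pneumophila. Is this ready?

Contamination during tray setup is the obvious concern, but your batch blanks watch for that.

I looked harder at the two yes-or-no tests, because a screen that recognises only familiar cases loses the unfamiliar ones. Some glycopeptide software, for instance, drops identified sugars from its exported library just because a database doesn't list them. Likewise, some L. pneumophila grow thinly without cysteine and fail latex too, so both tests can dismiss the same real isolate and make a borehole seem clear.

That loss requires the tests to decide what gets counted or examined further. Yours only supply catalogue descriptions, while every positive well reaches qPCR regardless. An atypical isolate will therefore be identified like any other. Run the routine as written.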